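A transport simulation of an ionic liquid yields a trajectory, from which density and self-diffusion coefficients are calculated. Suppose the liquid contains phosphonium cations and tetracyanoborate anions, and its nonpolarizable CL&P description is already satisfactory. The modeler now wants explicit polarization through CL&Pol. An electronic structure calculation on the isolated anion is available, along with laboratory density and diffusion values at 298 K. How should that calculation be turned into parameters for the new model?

Begin with what the trajectory responds to. Partial charges create local fields, and each Drude adds a dipole μ = αE. A field error δE thus creates a dipole error αδE, which acts on neighboring ions. CHELPG fits the potential outside the anion, which says little about the interior boron and carbons. This mechanism is unproven, but the practical risk is aggregated anions and diffusion about four to seven times below experiment, despite satisfactory nonpolarizable behavior.

To avoid the fit, divide the electron density itself:

q_A = Z_A − ∫w_A ρ dr.

Here Z_A is the nuclear charge and w_A is atom A's fraction of the superposed free-atom densities. Next, represent each atomic dipole by nearby correction charges that sum to zero and reproduce it. Adding these gives atomic dipole moment corrected Hirshfeld (ADCH) charges, available in Multiwfn.

Symmetrize them, retain a total of −1, and make each the sum of its core and Drude charges. Restrict Lennard-Jones well-depth scaling to unlike ions, since weakening like-ion attraction too makes diffusion an order of magnitude too fast or worse. Validation is sparse, so test density, diffusion and anion–anion contacts yourself.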